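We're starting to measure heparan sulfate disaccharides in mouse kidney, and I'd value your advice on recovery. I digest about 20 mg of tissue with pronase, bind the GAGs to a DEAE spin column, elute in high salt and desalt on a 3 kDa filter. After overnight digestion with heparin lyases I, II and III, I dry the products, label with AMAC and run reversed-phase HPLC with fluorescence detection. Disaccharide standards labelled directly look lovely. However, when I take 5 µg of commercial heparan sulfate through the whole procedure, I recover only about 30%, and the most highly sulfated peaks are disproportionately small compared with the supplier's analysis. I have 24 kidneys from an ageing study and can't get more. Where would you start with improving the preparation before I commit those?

I'd first suspect incomplete DEAE elution or digestion, since both penalise highly sulfated material. Compare duplicate 5 µg samples digested directly, after filtering only, and after the whole procedure, calibrating each disaccharide separately because AMAC responses differ.

1. If only the full preparation is poor, elute three times with 2 M NaCl and check the flow-through and washes.
2. If direct digestion is poor, use fresh lyases, especially lyase I, at about 10 mU each in ammonium acetate, pH 7, with 2 mM calcium.
3. If filtering causes the drop, wash five times with water to remove inhibitory salt, then rinse the membrane when collecting. A PD-10 column is your fallback.

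Before committing the kidneys, aim for reproducible recovery around 70% and an undistorted profile from spiked spare tissue.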